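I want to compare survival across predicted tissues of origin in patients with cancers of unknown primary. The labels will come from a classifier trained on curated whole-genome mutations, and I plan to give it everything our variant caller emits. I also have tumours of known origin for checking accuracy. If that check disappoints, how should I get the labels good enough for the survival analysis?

People usually blame diffuse noise, which can hide one removable culprit. Unfiltered calls cost substantial accuracy, and for one attention network on one whole-genome pipeline, removing a single context-specific artefact closes about four-fifths of the gap to filtered accuracy, with all other failed calls retained.

Keeping the model fixed, score your known tumours unfiltered, fully filtered, and unfiltered minus the failed calls of the substitution class most inflated over training data. If that removal recovers most of the loss, exclude those calls permanently. Either way, build your survival groups from fully filtered calls.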